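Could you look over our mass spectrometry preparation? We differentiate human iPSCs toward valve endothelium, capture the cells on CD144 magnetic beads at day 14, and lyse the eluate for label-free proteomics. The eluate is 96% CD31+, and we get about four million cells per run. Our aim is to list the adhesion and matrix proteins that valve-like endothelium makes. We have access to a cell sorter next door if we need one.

Your 96% shows that the cells are endothelial, but the beads capture vascular and endocardial cells alike. Once they are lysed together, vascular proteins will enter your list as valve proteins. I would add a live sort, as follows.

1. Obtain LEPR and CLDN5 antibodies against extracellular epitopes. Confirm that the latter stains intact vascular cells, because a tail-binding clone gives a falsely clean result.
2. Stain for these alongside CD144 and a viability dye, and set thresholds with fluorescence-minus-one controls.
3. From viable CD144+ singlets, keep LEPR+ CLDN5− cells as endocardium. Do not swap in NPR3, which would recover chamber cells and reject valve cells.
4. Process CLDN5+ cells in parallel to see which proteins are mainly vascular, and note their share in each run.
5. Check aliquots by qPCR, expecting ART4 and TMEM108 to track with LEPR, and A2M and PREX2 with CLDN5.

Start with a small run to learn your yield, as this sort is not widely tested. Your list will describe fetal-like, endocardial-enriched cells until you benchmark it against primary valve endothelium.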